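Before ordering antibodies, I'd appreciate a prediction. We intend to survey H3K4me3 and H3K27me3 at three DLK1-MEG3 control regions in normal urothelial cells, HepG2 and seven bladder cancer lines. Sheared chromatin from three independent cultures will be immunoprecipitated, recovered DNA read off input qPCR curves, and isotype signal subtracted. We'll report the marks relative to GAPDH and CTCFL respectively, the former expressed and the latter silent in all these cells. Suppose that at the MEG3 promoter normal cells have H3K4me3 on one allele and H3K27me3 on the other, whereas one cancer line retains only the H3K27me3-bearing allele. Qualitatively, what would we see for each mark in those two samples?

ChIP-qPCR averages over the alleles present, and reading against input accounts for copy number. Different reference genes, with no total H3 correction, put the two marks on separate scales, so their heights don't give a molecular ratio. However, you are comparing each mark across samples against the same suitable reference. Modest differences in nucleosome occupancy could shift the values, but would not turn presence into absence.

Normal cells will therefore show both H3K4me3 and H3K27me3, looking bivalent although the marks occupy different alleles. The cancer line will show H3K4me3 near background, with H3K27me3 retained and possibly up to roughly twofold higher, because every remaining copy carries it.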